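Collecting one part of a sample misleads whenever the target can settle elsewhere. Adrenal tumour cells grown in gel domes, for instance, crawl out and form organoids on the surrounding floor. Someone who harvests just the dome will underestimate the yield.

Likewise, bacterial surfactant extracted at the wrong pH leaves the water without all reaching the solvent, probably lodging in a protein layer between them. Weighing the extract then understates production. Each method measures location along with quantity.

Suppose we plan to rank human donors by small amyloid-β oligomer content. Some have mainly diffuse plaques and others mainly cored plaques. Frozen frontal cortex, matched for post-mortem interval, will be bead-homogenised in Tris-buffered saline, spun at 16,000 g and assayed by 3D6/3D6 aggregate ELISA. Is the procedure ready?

The supernatant is our dome or solvent layer, and donors may differ in how much reaches it. Diffuse-plaque donors could falsely appear oligomer-rich.

In aged mice, loose deposits probably disperse into this fraction, and a diffuse-plaque model can go from first at 16,000 g to last at 100,000 g. Human tissue may differ, so check plaque compactness and spin together.

1. Score plaque type in adjacent tissue.
2. Homogenise identically, then respin half of each supernatant at 100,000 g.
3. Assay both halves in dilution series, looking for greater losses in diffuse-plaque donors.
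4. Rank donors on the 100,000 g values, reporting sedimentable signal separately.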